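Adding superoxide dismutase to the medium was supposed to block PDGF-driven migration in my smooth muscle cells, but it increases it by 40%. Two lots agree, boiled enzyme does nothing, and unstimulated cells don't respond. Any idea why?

My best bet is that SOD is supplying hydrogen peroxide, which promotes PDGF signalling. PDGF activates NADPH oxidases that release superoxide outside the cell. SOD converts this to peroxide, which enters through aquaporins and inhibits the phosphatases restraining the receptor. Unstimulated cells supply little superoxide, which explains their lack of response. Superoxide also dismutes spontaneously, so SOD raises the yield mainly by diverting it from other reactions.

The quickest test is to run PDGF alone, with SOD, with catalase (500 to 1,000 U/mL), and with both. Use thymol-free catalase, and look for loss of the extra 40%, since catalase may also lower the underlying PDGF response.

- If catalase removes the increase, peroxide is the likely mediator. Confirm with Amplex Red in phenol red-free, pyruvate-free buffer, and blot for phosphorylated PDGF receptor and Akt at 5, 15 and 60 minutes.
- If the increase persists, SOD may be sparing nitric oxide and preventing peroxynitrite formation. Nitric oxide usually inhibits smooth muscle migration, so this is less likely, but 1 mM L-NAME should remove the effect if so.
- If neither works, suspect the preparation. Two lots can share a contaminant, and boiling can reduce endotoxin activity too. Try low-endotoxin MnSOD from another source, which also tests for copper-dependent chemistry if you have been using Cu/Zn SOD.

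Your controls suggest a real effect, and it is compatible with migration depending on oxidants. Native SOD barely enters cells, so it says little about cytosolic superoxide. To block the pathway, I'd preload with PEG-catalase at about 200 to 500 U/mL for several hours, or knock down NOX1, the usual source in rodent aortic smooth muscle. In human cells, consider NOX5 as well.

Keep pyruvate constant between experiments because it consumes peroxide, and use a four to six hour transwell assay so that proliferation cannot masquerade as migration.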